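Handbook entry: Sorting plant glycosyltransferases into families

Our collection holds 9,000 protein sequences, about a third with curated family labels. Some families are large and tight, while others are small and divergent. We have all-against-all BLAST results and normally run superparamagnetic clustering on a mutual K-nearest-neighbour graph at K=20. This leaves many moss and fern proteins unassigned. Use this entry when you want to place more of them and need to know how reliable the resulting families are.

Raise K in stages, keeping the assignments already made. Rerunning everything at a much larger K also adds edges to established families, probably blurring their boundaries. Most added errors can then come from previously clustered proteins, even while the newcomers are mostly right.

1. Discard pairs with E-values above 0.1 and set d = −1/log10(E), so that strong matches lie close together.
2. Cluster at K=2 to find the tightest groups first. Use 20 spin states and heat from near zero until everything melts, in steps of 0.01 with 200 iterations each, continuing from the previous configuration. Link neighbours whose spin correlation exceeds 0.5. Confirm that finer steps change little.
3. Collect the leaves, meaning clusters that melt without splitting into two or more subclusters of at least three members. Take them at any temperature, because families differ in density.
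4. Freeze these assignments so that later edges cannot undo them. This step matters most. Replace each leaf with the member having the smallest summed distance to the others.
5. Cluster the representatives with all unassigned proteins at K=6, then repeat at 20, 64 and all neighbours. Score representatives by their earliest assignment.
6. Check each stage against fixed-K runs, because freezing also preserves mistakes. Give clusters with at least four annotated members the label shared by at least half of those members. Count true positive, false positive and false negative labels, and calculate error as (FP+FN)/(TP+FN).
7. Report coverage, and give sensitivity with and without unclustered proteins counted as misses. Stop when additions become too inaccurate for your purpose.

Expect several percent more coverage, though accuracy does not always improve. Evidence on where errors arise is thin, so score shared, gained and lost proteins separately whenever you compare runs:

Error change = change among shared + errors among gained − former errors among lost.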